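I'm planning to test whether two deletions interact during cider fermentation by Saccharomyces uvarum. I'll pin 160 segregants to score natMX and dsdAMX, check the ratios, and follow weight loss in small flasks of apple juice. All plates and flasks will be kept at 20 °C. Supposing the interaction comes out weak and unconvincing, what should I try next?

Most people would worry about heat stress in this cold-loving yeast, but 20 °C is comfortable for it.

I'd look at how strains get their labels, since each genotype is deduced from whether a patch grows. When a deduction like that sometimes fails, single and double mutants get averaged together, and random mix-ups flatten the contrast between them. Repeating the measurement only reproduces the flattened value. A wrong D-serine call would put a flask in the wrong class, and enough of those could make you abandon a real interaction.

In baker's yeast, dsdAMX can be miscalled on plates much more often than antibiotic markers. The evidence is slim and the cause unknown, so for S. uvarum treat this as something to check. Good ratios won't clear it, because false positives and false negatives offset each other.

Before fermenting anything again, type the dsdAMX locus by colony PCR in all 160 stocks, whether they grew on D-serine or not. Design primers so that the cassette and the native gene give different band sizes, and run both parents and a no-template control. Spot-check natMX in about 30 strains. Retest conflicts from single colonies, then refit your existing data with the confirmed genotypes.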